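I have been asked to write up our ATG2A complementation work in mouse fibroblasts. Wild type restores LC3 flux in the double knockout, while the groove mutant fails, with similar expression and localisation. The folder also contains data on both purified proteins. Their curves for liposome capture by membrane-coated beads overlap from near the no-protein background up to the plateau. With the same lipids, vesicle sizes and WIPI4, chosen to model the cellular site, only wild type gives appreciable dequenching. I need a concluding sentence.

The capture curves overlap even on their rising portions, where a weaker tether would show itself. That tells me this mutant holds two membranes together as well as wild type does.

Failed rescue becomes hard to interpret when a transfer mutant has impaired or unmeasured tethering. The protein might then arrive at the correct site without securing the opposing membrane, and that alone could lower both transfer and flux. Here, the measurement already exists for the very mutant we put into cells. It includes the background control, and its conditions match those in which transfer was lost. Poor tethering therefore does not explain the missing dequenching.

I can interpret the rescue experiment in the ordinary way, with no additional assay or tethering caveat. I will place the capture and transfer curves beside the flux panel and write: "A mutant that retained membrane tethering but lacked lipid transfer activity failed to restore LC3 flux, supporting a requirement for ATG2A-mediated lipid transfer in autophagy."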